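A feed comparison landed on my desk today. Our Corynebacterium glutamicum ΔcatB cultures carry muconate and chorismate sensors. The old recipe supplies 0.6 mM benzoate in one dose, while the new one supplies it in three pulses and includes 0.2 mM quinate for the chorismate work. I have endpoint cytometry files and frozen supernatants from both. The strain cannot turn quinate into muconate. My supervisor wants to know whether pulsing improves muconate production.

These fluorescence values arise through uptake, conversion and reporter expression, and a second substrate can influence any of those. In this background, quinate gives no muconate signal alone yet boosts the response to benzoate, even at 0.1 mm concentrations of the feed stock's final dilution, meaning 0.1 mM in the culture. I could easily credit pulsing with quinate's effect.

For each schedule, I therefore need replicate cultures with no precursor, benzoate, quinate and both. After checking growth and sensor headroom, I will take (both − quinate)/(benzoate − none) from the mean signals. Anything convincingly above 1 is enhancement. The benzoate-only cultures will give me the fair comparison of schedules.

If we must keep quinate, I will try smaller doses, check a strain with just the muconate sensor, and repeat the set without qsuB. Closing that route to protocatechuate should remove the boost while leaving the benzoate response similar. Both sensors would then need fresh calibration.

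Whether the boost reflects regulation or a metabolic benefit is unsettled, and it may not mean more product. I will answer the production question by HPLC on supernatants from matched feeds.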